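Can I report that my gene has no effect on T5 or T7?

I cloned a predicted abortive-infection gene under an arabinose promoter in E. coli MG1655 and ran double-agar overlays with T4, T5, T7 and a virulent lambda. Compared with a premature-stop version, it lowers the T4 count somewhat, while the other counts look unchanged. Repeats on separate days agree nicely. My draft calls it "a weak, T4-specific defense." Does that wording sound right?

Best answer: So far you can say "no reduction in plating efficiency" for those three. Both "weak" and "specific" need a measurement of phage replication in liquid, for all four phages.

An infection that releases a fifth of the normal progeny may still make a plaque, and that plaque counts as one like any other. Over three rounds of growth, though, the same handicap would leave 125 times less phage. Your repeats show that the counts are precise, but they cannot reveal an effect that counts don't register.

Here is what I would do:

1. Give the active and premature-stop strains identical arabinose induction, check that their growth rates match, and use them at equal mid-log density.
2. Infect both at the same dose, between 0.001 and 0.01 phage per cell. Add that dose to a tube without bacteria for your input value.
3. Shake and sample at a time chosen from a pilot. Three hours is a common starting point, but T7 will probably need much less. You want at least hundredfold growth in the control, sampled before it tops out and the defended culture closes the gap.
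4. Spin out the cells and titer everything on plain MG1655, so the gene can't act a second time.
5. Work out R = final titer / input titer for each strain. Protection is log10(R of stop control / R of active gene). Report a mean and error from at least three independent cultures.

If the control grew well, R at or below about one means no net replication, and R reproducibly between one and the control value means partial defense. A control that barely grew tells you nothing.

Publish this next to your overlays, and say "no defense detected" only where both are negative. Your draft may prove right, since liquid's greater sensitivity rests on a single gene family. Claiming abortive infection takes a further test: at about five phages per cell, cells should die while releasing few progeny.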